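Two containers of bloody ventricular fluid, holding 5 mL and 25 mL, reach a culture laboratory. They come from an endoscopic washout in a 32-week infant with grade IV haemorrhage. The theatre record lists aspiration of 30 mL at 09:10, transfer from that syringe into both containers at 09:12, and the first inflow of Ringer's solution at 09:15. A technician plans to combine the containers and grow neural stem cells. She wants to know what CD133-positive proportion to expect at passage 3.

Start with where the cultured cells come from. Suppose a share w descends from container A and the remainder from container B. If their descendants are CD133-positive in proportions a and b, the combined proportion is:

p = w × a + (1 − w) × b.

The loss relative to A is therefore:

a − p = (1 − w) × (a − b).

Mixing costs purity only if B gives poorer cultures. That happens when A is the original cerebrospinal fluid and B is irrigation outflow, for which b can be less than half of a. One then keeps w at 1 by culturing the initial draw alone.

Here, both containers were filled from one syringe before any Ringer's solution entered. They are portions of the same sample, so a and b should be equal, and the loss is zero whatever their volumes.

The technician should combine them as planned, centrifuge at 370 × g for 10 minutes and plate on Matrigel in neural stem cell medium. She can expect roughly 60% CD133-positive cells, although donors vary widely, so she should measure the proportion by flow cytometry.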